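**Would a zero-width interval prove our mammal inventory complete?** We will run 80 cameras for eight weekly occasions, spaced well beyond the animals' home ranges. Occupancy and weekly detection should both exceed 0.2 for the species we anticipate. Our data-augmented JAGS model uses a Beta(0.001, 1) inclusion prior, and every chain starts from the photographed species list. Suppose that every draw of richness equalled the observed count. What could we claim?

**Best answer:** Your spacing deals with the familiar objection that neighbouring cameras share animals. What catches my eye is agreement among runs that all begin in the same place. If leaving a state is difficult, they will agree whether or not they have explored the alternatives, and immobility will pass for certainty.

Your shared state has every unseen species excluded. An anticipated species escapes all the cameras less than once in a million surveys, so the count may well be right, but the interval could overstate your certainty.

Nearly complete surveys are exactly where inclusion indicators mix most slowly under this prior in JAGS, probably because they can flip only when a species occupies no site. They produce the worst richness R-hats, from over 1.5 to infinity, whereas sparse surveys tend to mix but give broad, often inflated estimates. Identical starts could hide such trouble in your camera data.

Add chains starting with half and with all of the unseen species included. If mixing is adequate, their richness traces should soon forget those starts. Check the hyperparameters separately and disclose any chain that stays stuck. Even with agreement, claim only that few or no reasonably detectable species were missed.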